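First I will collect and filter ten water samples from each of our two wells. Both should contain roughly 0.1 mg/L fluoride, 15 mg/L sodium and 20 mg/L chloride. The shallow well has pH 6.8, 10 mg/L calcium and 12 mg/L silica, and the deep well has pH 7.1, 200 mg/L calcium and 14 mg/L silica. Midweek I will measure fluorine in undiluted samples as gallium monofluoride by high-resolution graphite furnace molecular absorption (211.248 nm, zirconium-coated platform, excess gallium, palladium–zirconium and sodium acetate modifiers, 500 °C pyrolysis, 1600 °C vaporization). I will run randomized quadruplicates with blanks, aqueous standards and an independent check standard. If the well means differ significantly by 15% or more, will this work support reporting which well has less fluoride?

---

The signal depends on how much fluorine ends up bound to gallium in the vapor, so equal concentrations will read equally only if both waters allow the same conversion. Chloride can tie up gallium, but 20 mg/L is modest against excess reagent and is the same in both wells, as is sodium. Neither should create a gap.

The pH and silica differ slightly. Hydrogen fluoride has a pKa near 3.2, so fluoride is more than 99.9% ionized at either pH, and the modifiers will largely set the acidity during drying anyway. Silicon binds fluorine strongly, but a change from 12 to 14 mg/L silica is unlikely to shift recovery by 15%.

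Calcium is harder to dismiss. Our fluoride is about 5 µM, while calcium is 0.25 mM in the shallow well and 5 mM in the deep one, roughly fiftyfold and thousandfold excesses. As the droplet dries, calcium can trap fluoride as involatile calcium fluoride. It also competes in the vapor, where the calcium monofluoride bond, around 530 kJ/mol, is nearly as strong as gallium's, around 580. Excess gallium and the modifiers help, but we cannot assume they protect equally across a twentyfold calcium range. If recovery were 95% in the shallow water and 75% in the deep, identical wells would appear 21% apart. Randomized quadruplicates would only make that bias look convincing, and blanks, aqueous standards and a check standard without comparable calcium would all pass.

As it stands, then, the work would not support naming the lower well. There is a substantial risk that calcium makes the deep well read falsely low, although we can be surer of the direction than the size. We should calibrate each well's water by fluoride standard additions, staying within the linear range, so that each is measured with its own sensitivity. If a significant difference of at least 15% remains, including the uncertainty of those slopes, we can report which well has less fluoride.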